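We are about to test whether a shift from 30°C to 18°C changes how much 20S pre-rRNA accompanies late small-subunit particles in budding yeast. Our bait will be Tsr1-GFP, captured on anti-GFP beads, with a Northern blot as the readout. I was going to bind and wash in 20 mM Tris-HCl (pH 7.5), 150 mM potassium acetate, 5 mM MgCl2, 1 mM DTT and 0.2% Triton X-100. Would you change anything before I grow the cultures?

I would leave the recipe alone. It can fail to recover pre-ribosomes when the bait is the exportin Crm1, and finding Crm1 without its known cargoes is the cue to try phosphate/NP-40. Your bait is Tsr1, an assembly factor that brings down its expected precursor in exactly the buffer you describe. Process an untagged strain at each temperature, save input RNA, and check bait recovery by Western blot. Then compare 20S on the beads relative to input and captured Tsr1. Go ahead with the Triton buffer.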